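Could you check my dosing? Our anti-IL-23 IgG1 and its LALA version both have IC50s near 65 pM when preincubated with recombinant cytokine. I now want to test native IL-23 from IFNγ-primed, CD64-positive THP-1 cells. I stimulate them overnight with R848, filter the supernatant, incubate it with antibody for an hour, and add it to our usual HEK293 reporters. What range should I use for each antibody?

Center both titrations on the 65 pM you already measured.

A silenced antibody can need roughly ten times its soluble IC50 when producers keep secreting beside the reporters, while wild-type IgG1 stays near baseline, apparently by anchoring to CD64. Your filtration removes the producers. Both antibodies get an hour with a fixed pool of cytokine, so there is no ongoing secretion to intercept and no producer surface to anchor to.

First titrate the supernatant alone. Choose a dilution below reporter saturation that gives about the same activity as your recombinant dose. Then run ten threefold dilutions of each antibody from 10 nM, reaching about 0.5 pM, with identical preincubation times. Include supernatant without antibody, an isotype control, and fresh medium with matching stimulants to reveal carryover effects.

Fit four-parameter curves, check both plateaus, and average log IC50s across independent runs. The two versions should agree within assay scatter. If both move together, check the supernatant's cytokine concentration first.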